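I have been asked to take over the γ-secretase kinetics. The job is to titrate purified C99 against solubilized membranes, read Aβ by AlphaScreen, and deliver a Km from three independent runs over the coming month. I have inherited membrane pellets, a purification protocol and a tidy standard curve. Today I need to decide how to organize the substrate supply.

My first instinct is to make one big batch and freeze aliquots for consistency. But stored C99, particularly after a week at −80°C, can keep a high plateau while the bottom of the curve turns erratic or stepped, and I need those points for Km. Aggregated Aβ probably brings beads together and inflates the signal where product is scarce. That tidy standard curve cannot warn me, because synthetic peptide does not reproduce the effect.

So I will book three purifications, one per run. I will prepare the membranes in parallel, then elute, neutralize, quantify and use the C99 at once.

I will also dilute actual reactions serially, concentrating on the lowest substrate levels, with C99 matched in the standards. A twofold dilution should halve the calculated Aβ, within replicate error. If no range behaves that way, I will purify again, since more replicates would only repeat the bias.

The storage effect is a qualitative observation from a single group, so I cannot assume that a few days frozen is safe. Any thawed stock must pass the same test.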